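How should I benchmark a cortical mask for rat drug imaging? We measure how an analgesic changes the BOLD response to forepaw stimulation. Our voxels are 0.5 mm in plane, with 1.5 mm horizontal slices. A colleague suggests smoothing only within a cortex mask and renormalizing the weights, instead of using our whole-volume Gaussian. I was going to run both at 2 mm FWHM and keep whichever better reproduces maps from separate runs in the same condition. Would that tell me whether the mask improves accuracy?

It would not settle the question, because the mask changes both which voxels are averaged and how many. Dorsal rat cortex spans only one or two of your slices, so masking discards part of the kernel. Renormalizing piles the weight onto the survivors, and you get weaker smoothing under the same 2 mm label. If 2 mm is too much for the forepaw response, a smaller ordinary kernel might do just as well.

You can find the right kernel to test from the weights. For every cortical voxel, scale its masked weights to sum to one and compute N = 1/Σw², the effective count of voxels averaged. Take each rat's median, then search for the unmasked width that gives the same median over those voxels. If you resample to an atlas, send repeated unit-variance white noise through the whole chain and use 1/output variance, since interpolation also smooths. Inspect real residual variance as well, because correlated noise makes this matching inexact.

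Now score the masked, original Gaussian, matched Gaussian and unsmoothed maps against your separate runs. The mask earns credit by outperforming the matched Gaussian. Should the unsmoothed maps come out on top, neither filter improved agreement in these data.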